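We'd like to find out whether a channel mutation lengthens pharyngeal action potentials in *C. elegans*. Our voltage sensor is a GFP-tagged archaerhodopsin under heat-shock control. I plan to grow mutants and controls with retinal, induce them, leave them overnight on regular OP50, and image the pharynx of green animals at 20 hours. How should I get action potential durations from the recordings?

First make sure there will be a signal to time. Heat-shock-induced Arch gives no silencing if retinal feeding ends within 3 hours of induction, apparently for lack of retinal when the protein is made. GFP still shows. Your sensor needs the same cofactor and could give flat traces. Trust regular OP50 only if it matches continuous retinal at 20 hours, with a no-retinal group alongside and about 15 worms each from one induction. For now, keep both genotypes on retinal until mounting, then compare spike widths at half height.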